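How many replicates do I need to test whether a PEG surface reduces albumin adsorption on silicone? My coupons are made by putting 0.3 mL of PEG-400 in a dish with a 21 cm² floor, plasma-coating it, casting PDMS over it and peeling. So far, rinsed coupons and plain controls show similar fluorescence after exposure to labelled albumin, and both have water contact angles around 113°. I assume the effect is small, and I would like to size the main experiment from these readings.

Those readings cannot size the experiment, because both groups are probably bare silicone. Your PEG was about 140 μm deep. Once depth exceeds 50 μm or so, the plasma skin generally fails to transfer, perhaps because its folds have no floor to lean on. More replicates will not repair that.

Remake the coupons over 20–30 μm of liquid. Weigh each dish after Ar/O2 activation, flood it with 2.1 g of PEG, and let it empty under vacuum for about an hour, face down at roughly 35°. Weigh again, and tune the time until 47–71 mg remains. For your floor area, milligrams divided by 2.36 gives micrometres, provided little sits on the walls.

Apply the plasma and cast only where the whole skin has turned matte. Admit a batch to the albumin assay once rinsed coupons show angles of 20° or less at several spots and PEG infrared bands near 2860 and 3100–3650 cm⁻¹.

Then repeat the pilot within a week, since wetting alone does not prove protein resistance. Calculate replication from its dish-to-dish variation and the smallest reduction you care about.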